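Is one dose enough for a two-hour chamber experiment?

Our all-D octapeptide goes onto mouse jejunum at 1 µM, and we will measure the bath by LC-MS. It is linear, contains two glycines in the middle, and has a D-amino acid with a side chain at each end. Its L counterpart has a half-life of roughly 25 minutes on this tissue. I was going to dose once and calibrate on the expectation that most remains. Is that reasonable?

Dose once and use your usual calibration around the starting concentration. Rapid trimming of an all-D peptide is a concern when an end carries a free glycine, which has no D form. Such a peptide may last only about twice as long as its L counterpart. Your glycines are internal and both ends are D-residues, so that estimate does not apply, and expecting most to survive is reasonable. Stability findings vary among labs, so compare your two-hour sample with a time-zero aliquot to confirm recovery.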